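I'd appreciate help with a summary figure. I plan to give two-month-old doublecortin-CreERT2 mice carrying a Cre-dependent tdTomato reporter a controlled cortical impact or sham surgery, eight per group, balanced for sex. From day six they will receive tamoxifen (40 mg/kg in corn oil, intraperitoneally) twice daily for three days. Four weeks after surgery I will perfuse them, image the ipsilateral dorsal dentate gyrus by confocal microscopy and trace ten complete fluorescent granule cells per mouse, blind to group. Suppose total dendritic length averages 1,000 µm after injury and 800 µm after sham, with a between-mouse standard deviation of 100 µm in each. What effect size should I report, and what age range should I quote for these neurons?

The age of these neurons depends on how long recombination continues and how long cells express doublecortin. Tamoxifen is given on days 6 to 8, leaving 20 to 22 days until perfusion. Doublecortin is expressed from the late progenitor stage until roughly two to three weeks of cell age, so the pulse captures cells born from about two weeks before surgery to about day 8.

Lingering tamoxifen could add younger cells. With a rough half-life of half a day to a day, extended by the oil depot, levels should fall at least tenfold within several days. That tail, plus final divisions of labelled progenitors, adds days to a window already weeks wide. Tamoxifen-independent recombination could label cells of any age, but even if 5% of traced cells were affected in one group and differed by 500 µm, the mean would move only 25 µm, against a 200 µm effect. Induced labelling should greatly outnumber such leak.

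Injury could also change the age mixture by killing existing immature neurons and stimulating new births. Both changes would tend to make the injured cohort younger, and therefore shorter in dendritic length, so they are unlikely to create the increase.

With the mouse as the unit, the standard error of the difference is 100 × √(2/8) = 50 µm. The figure should report an increase of 200 µm, or 25% (95% confidence interval about 93 to 307 µm, eight mice per group), with Cohen's d of 2.0 or Hedges' g of about 1.9. The neurons should be described as approximately three to six weeks old, labelled while doublecortin-positive on days 6 to 8 and examined 20 to 22 days later. This estimated range includes cells born both before and after surgery.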